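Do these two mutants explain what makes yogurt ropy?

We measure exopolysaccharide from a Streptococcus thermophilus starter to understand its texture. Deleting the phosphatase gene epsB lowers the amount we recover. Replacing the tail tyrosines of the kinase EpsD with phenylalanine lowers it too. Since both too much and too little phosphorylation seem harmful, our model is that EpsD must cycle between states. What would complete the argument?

You need an inactive EpsD that still has its tyrosines, because your two strains may represent the same state. Kinases of this family can assemble through contacts made by unphosphorylated tail hydroxyls. Losing EpsB would disrupt those contacts by leaving phosphate on, and phenylalanine would disrupt them by taking the hydroxyls away. Simple inhibition could therefore look like cycling.

Substitute alanine for EpsD's catalytic Walker A lysine in both the parent and the epsB deletion. Avoid deleting epsD, since export may require the protein itself. Quantify isolated polymer per cell, because ropiness is an unreliable measure of amount.

If inactive EpsD raises output, the low yield without EpsB points to inhibition. A double mutant that matches inactive EpsD supports the phosphatase acting through this kinase. If inactive EpsD also lowers output, cycling remains possible, although protein loss or poor nucleotide binding could be responsible.

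Check EpsD abundance by blotting, and verify lost phosphotyrosine in the background lacking EpsB. Support for this mimicry is still narrow, so let these strains decide for your starter.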